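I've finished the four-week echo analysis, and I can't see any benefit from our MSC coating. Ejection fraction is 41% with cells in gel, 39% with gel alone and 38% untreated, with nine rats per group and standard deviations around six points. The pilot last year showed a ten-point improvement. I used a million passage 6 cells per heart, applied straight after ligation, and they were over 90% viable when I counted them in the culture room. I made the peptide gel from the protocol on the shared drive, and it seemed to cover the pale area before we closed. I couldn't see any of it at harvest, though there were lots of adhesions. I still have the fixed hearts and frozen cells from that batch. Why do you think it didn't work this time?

My best bet is that too few cells stayed on the heart, although this study can't exclude a useful benefit. Your three-point difference from untreated has a 95% confidence interval of roughly minus three to plus nine, so the pilot's ten points looks unlikely, but five remains plausible.

1. The gel may have slid off or transferred to the chest wall. Absence at four weeks could be normal degradation, and adhesions are common after thoracotomy, so neither proves this. Compare the shared protocol with the pilot notebook, especially peptide lot, concentration and setting time. Blot the epicardium and let the gel set before closing.
2. The cells may have died after counting. Waiting in sucrose adds stress, and if the peptide is PuraMatrix, look for an NaOH step. Neutralizing it first makes clumps and kills cells, while sonicating those clumps restores viability but gives a coat that comes off the heart. Instead, mix it unneutralized with cells in Hanks' balanced salt solution at 0.8 to 1.0% final peptide, since MSCs tolerate that acidity for an hour. Thaw a vial, let the cells recover, and mimic the surgery day, with live/dead staining before mixing, after delivery and after 24 hours in medium. If viability drops, shorten the wait and check the peptide concentration.
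3. The pilot may have overestimated the effect, as small studies often do. Detecting five points with your variability takes about 24 rats per group for 80% power. Randomize and read the echoes blind.
4. Passage 6 cells may be less potent. Compare growth and VEGF secretion with the pilot's cells if available, and use passage 3 or 4 next time.

Start with the protocol comparison and bench test. Meanwhile, stain the fixed hearts with Masson's trichrome, leaving adhesions attached, to see whether unequal infarcts obscured a benefit, bearing in mind that treatment can also alter scar size. Few donor cells at four weeks would be expected either way.

Before repeating the study, harvest about three rats each at one hour after closure and on days one and seven with labeled cells, using frozen sections. A gel that sticks on the bench can still leave a beating heart. If a correctly mixed coating is already gone by day one, try fibrin as the carrier or an overlay.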